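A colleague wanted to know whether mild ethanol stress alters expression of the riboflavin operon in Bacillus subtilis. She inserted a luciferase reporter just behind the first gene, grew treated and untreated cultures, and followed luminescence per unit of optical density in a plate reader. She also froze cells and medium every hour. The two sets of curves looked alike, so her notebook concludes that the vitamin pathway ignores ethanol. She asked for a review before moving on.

The curves describe transcription reaching one position in the operon. A reporter there cannot see promoters farther downstream, termination beyond the insertion, or altered decay of other parts of the message. Any of these could send later genes up or down while the light output holds steady. The notebook entry should therefore name the position measured and go no further.

To answer the wider question, she should quantify every rib gene by RT-qPCR across the hourly samples, ideally repeating this in the parent strain because an insertion can disturb the transcript. Riboflavin made per cell and growth should be measured alongside.

She should then plot a log2 treated-to-control ratio and confidence interval for each gene and hour. To test agreement, she can model log expression with gene, ethanol and time fully crossed, adding random effects for culture and RNA preparation. Terms involving both gene and ethanol reveal differing responses.

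How often operons split this way is poorly known, and her reporter may prove adequate. It can stand in for the pathway once it has been shown to follow all the genes under ethanol.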